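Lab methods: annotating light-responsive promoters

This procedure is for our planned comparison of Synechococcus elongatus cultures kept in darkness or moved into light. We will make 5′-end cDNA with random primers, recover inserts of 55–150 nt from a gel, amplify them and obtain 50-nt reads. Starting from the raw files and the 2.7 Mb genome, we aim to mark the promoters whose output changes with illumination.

Check for 3′ adapter before calling promoters, and recover the affected reads if there are many. Gels can let short inserts through in other bacterial libraries, though how often this happens with cyanobacteria is not established.

1. Chart where adapter begins in a subsample of each library. With little adapter and near-complete alignment, whole-read mapping is sufficient.
2. Where adapter is frequent, match reads exactly and retry only the failures, one 3′ base shorter each time. Otherwise, promoters that mostly give short inserts could go unannotated.
3. Set a provisional minimum of 14–16 nt, and require a clear excess of real over shuffled matches at each length. Chance hits number about 2G/4^k for genome size G and length k, so they quadruple with each base removed.
4. Keep 5′ counts separate by strand and matched length, since promoters may have different length profiles. Maintain a unique-only track and one that shares multimapping reads equally among their sites.
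5. Compare normalized light and dark counts, and annotate a promoter as responsive when the change persists in the unique-only track at reliable lengths.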